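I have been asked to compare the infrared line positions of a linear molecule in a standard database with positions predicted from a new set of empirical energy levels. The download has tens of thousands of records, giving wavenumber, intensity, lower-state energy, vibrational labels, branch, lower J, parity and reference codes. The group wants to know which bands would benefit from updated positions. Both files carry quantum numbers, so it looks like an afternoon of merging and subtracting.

I should verify the upper-state labels against the database's parent list before merging anything on them. Even a standard compilation can have wrong P/Q/R letters on a large fraction of lines whose positions, intensities and lower states are intact. My merge would then fetch the wrong upper J. Each unit of error shifts the prediction by about 2BJ, where B is the rotational constant, so I could condemn a good position as tens of cm⁻¹ out.

First I will trace the parent through the reference codes, note which positions are empirical or purely calculated, and set aside incomplete assignments.

The essential step is pairing lines by exact lower-state assignment, wavenumber and intensity, with branch, upper J and upper parity left out. After aligning temperature and abundance conventions, I will allow 0.005 cm⁻¹ and a factor of two in intensity, then vary both limits to see whether the pairs stay unique and stable.

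Next I will count agreeing, differently labelled and unmatched lines. For each disagreement, I will ask which allowed, trusted level with J′ = J″ − 1, J″ or J″ + 1 reproduces E″ + ν. That also works if I cannot obtain the parent. Corrected branches go beside the originals, as do parities, since confusing Q with P or R flips the inferred e/f label. I must read some raw records too, in case my parser is responsible.

Only then will I merge, with no wavenumber window, because a window would hide the real discrepancies I was asked to find. Relabellings, position differences and unmatched lines get separate tables.

Finally, I will plot absolute residuals on a logarithmic scale against wavenumber, before and after, marking strong and weak lines. Label errors should disappear from both. Purely calculated positions may still deviate and belong outside empirical averages.

The evidence for this fault is narrow and its cause unknown. If my own count is negligible, a direct merge will do.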